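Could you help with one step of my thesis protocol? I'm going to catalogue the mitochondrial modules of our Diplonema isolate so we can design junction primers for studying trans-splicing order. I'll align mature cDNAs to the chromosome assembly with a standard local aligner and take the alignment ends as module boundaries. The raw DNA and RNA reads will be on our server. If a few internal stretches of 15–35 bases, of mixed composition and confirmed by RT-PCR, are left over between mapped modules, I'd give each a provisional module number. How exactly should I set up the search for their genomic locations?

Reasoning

Why would a real stretch be left over? It might just be too short for the aligner's seed. Its chromosome might be missing from the assembly, which the raw DNA reads can resolve. RT-PCR makes a cDNA assembly error unlikely. Could it be uridines appended at a junction? Mixed composition argues against that as the whole explanation.

But must the RNA still match its template? Diplonema mitochondria also edit by substitution, changing C to U and A to I in dense clusters. In cDNA, these appear as T and G. A local aligner would stop where such a cluster begins near a module end. The leftover would look like a small new module, and RT-PCR would confirm it perfectly well.

Where would its template be? It would sit directly beside a module you have already mapped, in the same cassette. A short exact search could miss it or return a chance hit elsewhere. You would then design primers for a junction that never forms. I think this is a substantial risk, though real small modules remain possible.

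So I would search the flanks first and withhold the numbers. Orient both neighbouring modules like the transcript. Extract about 100 genomic bases beyond the upstream alignment's end and before the downstream alignment's start. Extend each alignment into the leftover without gaps, accepting genomic C against cDNA T and genomic A against cDNA G. Try every split between the two sides, allowing added Ts at the junction. If a contiguous match has only those differences, move the boundary. Confirm it in the raw reads, where DNA should be unedited and some precursor RNAs may be partly edited.

Search only the unexplained stretches against the whole assembly and DNA reads, on both strands with the same matching rule. Assign a new number only when one has its own supported locus.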